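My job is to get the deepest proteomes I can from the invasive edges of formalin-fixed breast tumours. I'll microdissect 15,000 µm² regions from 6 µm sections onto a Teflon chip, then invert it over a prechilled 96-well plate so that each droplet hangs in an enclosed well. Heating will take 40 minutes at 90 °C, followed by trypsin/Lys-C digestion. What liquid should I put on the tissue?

Drying out comes to mind first, but the enclosed wells will saturate with vapour and hold evaporation down.

My instinct is to borrow a low-input recipe, perhaps 2 µL of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM). But I would be borrowing it from a different kind of container. Every protective ingredient is a trade, and if the container already provides the protection, I may pay the price and get nothing back.

DDM is there to keep protein off the walls. My droplets will touch only a little Teflon, so there is probably little to rescue. Detergent also weakens the surface tension holding them up. I could lose proteins and assume that the invasive edge simply yields poorly.

Reasoning alone would tempt me to use just a trace. Yet in this format even 0.02% can give fewer identifications than none, with further losses at higher doses. Adding it after heating can hurt too, so unstable hot droplets are unlikely to be the whole story. The cause remains unknown.

I'll start with 13 µL of 25 mM TEAB in water, without detergent. The dilute buffer is an empirical choice too. Since other laboratories get mixed results, I'll first process five matched regions that way and five with 0.02% DDM, search the sets separately, and compare protein counts and variability. Unless DDM wins on my tissue, it stays out.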